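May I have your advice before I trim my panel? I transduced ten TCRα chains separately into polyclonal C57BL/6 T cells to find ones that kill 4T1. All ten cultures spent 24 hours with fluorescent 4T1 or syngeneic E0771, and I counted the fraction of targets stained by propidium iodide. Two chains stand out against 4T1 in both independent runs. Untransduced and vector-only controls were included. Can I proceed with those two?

Yes, provided the usual comparisons hold. Screening on tumor alone loses useful chains when proliferation determines which ones get tested for killing, since cells may kill without measurably dividing. That is when a parallel screen on MHC-matched splenocytes helps. You measured target death for every chain, so none was filtered out that way, and you have no need for splenocytes. Compare the dead fractions by ANOVA with Tukey's correction, confirm that both chains exceed your two controls on 4T1 while sparing E0771, and take them forward.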